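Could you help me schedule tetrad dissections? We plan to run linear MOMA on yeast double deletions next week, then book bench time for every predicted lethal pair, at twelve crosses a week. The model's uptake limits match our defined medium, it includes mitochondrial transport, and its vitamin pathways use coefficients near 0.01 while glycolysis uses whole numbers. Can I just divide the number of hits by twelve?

A mismatch between simulated and actual medium often spoils such lists, but you have matched yours. Your calendar does, however, rest on minimizing a total whose entries are counted in differently sized units. Whatever is counted in the smallest units looks largest, and gets protected most.

Here a vitamin reaction costs about a hundred times more to adjust than it would with whole-number coefficients. The resulting detours can push growth either way, and discrepancies accumulate with multiple deletions. Your hit count could shift twofold or more, leaving you with the wrong booking and the wrong crosses.

Hold off booking, because MOMA's lethality calls depend on how each equation is scaled. Generate the list with MiMBl, which removes that dependence by comparing metabolite turnovers. Split reversible reactions, sum coefficient times flux over each intracellular metabolite's producers, and minimize the total absolute departure from wild type. Run growth-maximizing flux balance analysis alongside it, since limited evidence suggests that it finds fewer interactions with better precision. Pool the two lists, divide that count by twelve, and add time for repeat crosses.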